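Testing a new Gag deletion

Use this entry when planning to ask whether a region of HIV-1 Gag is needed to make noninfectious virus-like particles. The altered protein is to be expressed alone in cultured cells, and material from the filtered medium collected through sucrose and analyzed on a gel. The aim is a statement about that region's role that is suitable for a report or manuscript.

1. Transfect the mutant, full-length Gag and empty vector together, to provide normal and background references.

2. At 48 hours, pellet the filtered medium and blot it. This measures sedimentable Gag, whatever carries it.

3. Fix the same cells in 2.5% glutaraldehyde and examine 60–80 nm sections by electron microscopy at 50,000×, even when release looks normal. This is the essential step. In HEK293T cells, Gag missing its capsid N-terminal domain gives a Coomassie-visible band despite showing dense membrane patches and no recognizable particles.

4. Confirm that full-length Gag makes spheres about 100 nm wide. Repeat the experiment otherwise, because a lack of mutant particles would be uninterpretable.

5. Before stating that no particles are released, image mutant and full-length pellets, since sections might overlook irregular particles. Omit detergent when resuspending, to preserve membranes.

6. Word the conclusion for your system only. Report a band with patches alone as pelletable release with abnormal assembly. Report a band with spherical buds and free particles as virus-like particle formation.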